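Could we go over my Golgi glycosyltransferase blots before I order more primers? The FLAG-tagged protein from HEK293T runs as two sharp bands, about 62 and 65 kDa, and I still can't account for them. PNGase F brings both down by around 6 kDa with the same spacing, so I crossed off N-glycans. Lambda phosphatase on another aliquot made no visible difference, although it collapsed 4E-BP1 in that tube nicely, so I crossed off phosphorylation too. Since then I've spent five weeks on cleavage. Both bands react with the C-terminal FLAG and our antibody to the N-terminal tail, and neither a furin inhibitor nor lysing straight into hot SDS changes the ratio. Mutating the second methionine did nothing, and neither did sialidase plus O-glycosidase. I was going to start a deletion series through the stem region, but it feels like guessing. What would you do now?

I'd hold the primers and try phosphatase after PNGase F. Phosphorylation is still open: 4E-BP1 shows the enzyme worked, but glycans may mask the shift, or glycans or folding may shield the phosphate.

Denature lysate in phosphate-free buffer with protease inhibitors but no EDTA or phosphatase inhibitors, add NP-40 and split it into mock, lambda with manganese, PNGase F, and both. If only the double digest merges the bands, retaining their combined signal, phosphorylation is likely. Confirm that phosphatase inhibitors prevent it.

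If the doublet survives, my best bet is O-glycosylation of the stem, because O-glycosidase removes only unsubstituted core 1 and core 3 disaccharides. Core 2 structures, which HEK293T cells make, and single GalNAc residues survive your digest. Both bands carrying both ends argues strongly against cleavage.

Express the construct in GALE-knockout HEK293 or CHO ldlD cells in dialysed serum, with and without 20 µM galactose plus 200 µM GalNAc. A doublet that needs the sugars implicates glycans, and treating everything with PNGase F narrows that to O-glycans. While you source cells, add β1-4 galactosidase and β-N-acetylglucosaminidase to your sialidase and O-glycosidase digest, with fetuin as a control. Collapse would be informative, although single GalNAc residues will still survive.

Next is cryptic splicing of the plasmid transcript, since losing about 80 bases in frame would preserve both epitopes. Run RT-PCR across the insert on DNase-treated RNA, with plasmid and no-RT controls. Sequence any shorter product and silently mutate the splice donor. Also check your vector for an upstream in-frame start, which your methionine mutant wouldn't address.

If those are negative, FLAG-purify the protein, treat with PNGase F and submit each band separately for LC-MS/MS with trypsin and chymotrypsin. Ask for O-glycopeptide and phosphopeptide searches and for peptides depleted in either band, which will show you where to mutate.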